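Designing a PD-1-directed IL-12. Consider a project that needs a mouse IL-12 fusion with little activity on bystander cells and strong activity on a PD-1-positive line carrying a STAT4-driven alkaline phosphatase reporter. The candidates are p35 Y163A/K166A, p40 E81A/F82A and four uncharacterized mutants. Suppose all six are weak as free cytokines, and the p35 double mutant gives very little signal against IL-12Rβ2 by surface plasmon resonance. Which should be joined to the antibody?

A cytokine can bind one isolated receptor chain poorly and still bind a cell well. The p35 double mutant does exactly this, and on PD-1-positive reporters it gains essentially no potency from anti-PD-1. The p40 double mutant has severely impaired cell binding and becomes much more potent when targeted, probably because the antibody makes up for lost attachment. Neither free-cytokine potency nor the sensorgram reveals this difference.

The four uncharacterized mutants should therefore be compared with wild type by flow cytometry on intact cells bearing both receptor chains. The targeting antibody is left off because it would dominate binding. Mutants that bind poorly but retain some signaling are tried first, although the rest remain candidates, since this ranking isn't proven for other mutations. Before any is adopted or discarded, its anti-PD-1 fusion is titrated beside a matched irrelevant-antibody fusion on the reporters, up to concentrations that signal. A clear potency gain demonstrates rescue, and superimposed curves show none on that line.

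The fusion to build now is anti-PD-1 with p40 E81A/F82A.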